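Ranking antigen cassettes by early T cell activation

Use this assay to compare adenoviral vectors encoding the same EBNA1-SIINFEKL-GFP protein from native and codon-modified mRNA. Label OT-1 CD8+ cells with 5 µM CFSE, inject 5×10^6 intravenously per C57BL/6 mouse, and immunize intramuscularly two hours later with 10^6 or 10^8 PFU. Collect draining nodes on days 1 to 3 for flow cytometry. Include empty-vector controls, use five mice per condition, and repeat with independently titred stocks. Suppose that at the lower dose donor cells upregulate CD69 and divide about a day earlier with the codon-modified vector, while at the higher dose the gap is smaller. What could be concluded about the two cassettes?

CFSE does more than count divisions: it modifies cellular proteins and can slow proliferation. At 5 µM this is usually modest, and a shared batch of labelled cells would affect both groups alike. It also fluoresces in the same channel as GFP, but intramuscular adenovirus should transduce very few T cells, so the vector is unlikely to disturb the dilution peaks in a CD8 gate.

The virus also acts as an adjuvant. Equal PFU can conceal unequal particle numbers, and the resulting type I interferon can raise CD69 without antigen. However, interferon alone would not drive OT-1 cells through several divisions, and your empty vector checks for bystander activation. A stock difference would need to be substantial, probably severalfold, and recur in the same direction with independently titred stocks, which is unlikely.

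You could therefore conclude that the codon-modified cassette delivers enough presented SIINFEKL to prime T cells sooner, and rank it higher for early activation. The smaller gap at 10^8 PFU fits both vectors approaching saturation of these sensitive cells, making 10^6 PFU the more discriminating dose. Because the proteins are identical, the advantage traces to the nucleotide sequence, plausibly through greater antigen synthesis, although this assay does not separate translation from mRNA abundance or establish better memory or protection.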